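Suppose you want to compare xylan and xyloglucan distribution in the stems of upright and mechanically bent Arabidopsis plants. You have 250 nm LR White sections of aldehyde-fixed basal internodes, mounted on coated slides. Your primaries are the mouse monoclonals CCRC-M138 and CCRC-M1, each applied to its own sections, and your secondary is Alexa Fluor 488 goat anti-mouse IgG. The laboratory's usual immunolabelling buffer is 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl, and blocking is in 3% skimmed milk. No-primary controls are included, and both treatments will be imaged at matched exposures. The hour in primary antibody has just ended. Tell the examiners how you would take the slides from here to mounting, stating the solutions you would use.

At this point the sections carry specifically bound antibody, along with free and loosely adhering antibody that must come off. The wash has to remove the latter while leaving the former, so I first consider the buffer.

Half-molar sodium chloride is well above physiological strength and could weaken binding that depends on charge. However, this is the laboratory's usual labelling buffer, and nothing suggests these antibodies tolerate it poorly. The salt also suppresses nonspecific sticking, so I see no reason to change it. Both primaries are mouse antibodies, but they sit on separate sections, so one secondary creates no ambiguity provided the drops never mix.

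Bent stems may differ in lignification and therefore autofluorescence, which the no-primary controls should reveal. Their walls may also mask epitopes differently, but that limits interpretation and cannot be corrected by washing. Coated slides should hold these thin sections through gentle rinses.

The remaining concern is salt left on the slide, which could crystallise or mix unevenly with mountant. A short water rinse removes it. Prolonged soaking might loosen bound antibody, but brief exposure at the end is unlikely to matter, and it affects both treatments alike.

I would therefore draw off the primary and wash three times for five minutes in 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. I would apply the Alexa Fluor 488 secondary, diluted about 1:100 in that buffer, for ninety minutes at room temperature in a dark, humid chamber. After three more five-minute buffer washes, I would rinse briefly in distilled water, drain, and coverslip in a buffered glycerol antifade such as Citifluor AF1. My two precautions would be to keep the sections wet between steps and to process upright, bent and control slides together with identical timings. I am confident that this routine procedure will suit both of these antibodies.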